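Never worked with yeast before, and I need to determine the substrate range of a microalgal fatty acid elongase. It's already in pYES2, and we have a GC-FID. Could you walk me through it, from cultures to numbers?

You'll feed the yeast one fatty acid at a time and look for a product two carbons longer. Transform INVSc1 with your construct and empty pYES2 using lithium acetate, and select on glucose medium without uracil for three days at 30 °C.

Grow three colonies of each overnight in uracil-free medium with 2% raffinose, since glucose represses the promoter. Dilute to OD600 0.3 in 10 ml, adding 2% galactose, 1% Tergitol NP-40 and 0.25 mM fatty acid. Try 18:2n-6, 18:3n-3, 18:3n-6, 18:4n-3, 20:4n-6, 20:5n-3 and 22:5n-3, plus unfed cultures for activity on yeast's own fatty acids. Shake for 48 hours at 20 to 25 °C.

Wash the pellets with dilute Tergitol, then water. Heat in 2 ml of 2.5% sulfuric acid in methanol at 80 °C for an hour in PTFE-capped glass tubes. Cool, add saline and extract with hexane. Run on a wax column against FAME standards, checking that these include your expected products.

Calculate percent conversion as 100 times product area divided by the sum of substrate and product areas, counting further elongation products too. Report means and standard deviations beside the empty-vector results, and confirm new peaks by GC-MS if possible. If substrates enter the cells but nothing converts, check expression with a tag and try a codon-optimised gene.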